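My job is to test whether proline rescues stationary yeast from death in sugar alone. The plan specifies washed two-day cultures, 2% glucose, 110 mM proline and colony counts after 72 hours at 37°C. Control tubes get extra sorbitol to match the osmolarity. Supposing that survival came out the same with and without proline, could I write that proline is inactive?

So much solute invites an osmotic objection, but the matched controls dispose of that.

What bothers me is resting a negative on one forceful stimulus and an outcome far downstream. Where there is more drive than the outcome needs, a lot can be taken away before anything shows. Bacterial sensor kinases are like this: a badly weakened enzyme still controls its reporter gene fully, and the mutation gets called harmless.

For me, death is the reporter and proline does the weakening. It could be acting strongly while the sugar still kills as many cells as ever. I'd be recording a false negative, and repeats would only make it more convincing.

And equal killing really doesn't mean equal room for rescue here. Death plateaus around 10 mM glucose, an eleventh of the planned dose, and concentrated proline can give three to four logs of protection that 2% hides. Perhaps the excess forces a different kind of death, but that isn't established.

So I could write only "no protection detected at 2% glucose". I'll titrate from 0 to 110 mM, pick the lowest dose that kills fully, and test proline there beside 2%, checking that the low-dose supernatant still contains glucose.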